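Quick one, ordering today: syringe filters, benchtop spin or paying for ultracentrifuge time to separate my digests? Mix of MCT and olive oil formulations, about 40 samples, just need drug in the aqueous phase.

Pay for the ultracentrifuge, because of the olive oil. It digests incompletely and leaves fine droplets that a benchtop spin may not clear, inflating your aqueous drug values. Put the MCT samples through too if you are comparing formulations directly. About 100,000 g for 60 minutes at 37 °C is a reasonable start, and 40 samples is four or five runs in an 8 to 12 place rotor.

If money is tight, well-digested MCT samples usually separate fine at 16,000 to 21,000 g for 15 to 30 minutes. Compare a few of each type by both methods, and use the benchtop wherever they agree within about 10%. Skip syringe filters, which clog, pass oil droplets and can bind drug.

Order thin-wall tubes that match the rotor, checking their required fill volume, plus syringes and needles so you can pierce the side and draw from beneath the oil. Add 4-bromophenylboronic acid if you have none, and use 5 µL of a 1 M methanol stock per mL to stop digestion at sampling.

Schedule the digests around your booking, since drug can precipitate while samples wait, especially if chilled. Dilute the aqueous phase into solvent as soon as you draw it.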